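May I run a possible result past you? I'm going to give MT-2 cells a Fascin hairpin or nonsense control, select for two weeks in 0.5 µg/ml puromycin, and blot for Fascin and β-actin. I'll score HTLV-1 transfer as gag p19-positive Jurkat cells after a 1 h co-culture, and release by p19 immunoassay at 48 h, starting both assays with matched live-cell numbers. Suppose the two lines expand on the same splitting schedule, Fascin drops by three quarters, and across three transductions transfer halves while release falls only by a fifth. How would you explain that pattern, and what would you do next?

I would first ask whether the knockdown donors are simply sick. To halve transfer in an hour, toxicity would have to disable roughly half the cells you counted as live. Yet they keep pace with controls and release 80% as much p19 over two days. Even a 10% shortfall in growth per doubling would compound to about twofold over seven doublings, which your splitting schedule should reveal. Toxicity is therefore an unlikely explanation.

Could reduced virus supply account for it? With roughly proportional transfer, a fifth less virus predicts 80% of control, against your 50%, leaving a further reduction of about 40%. A steep positivity threshold could exaggerate the difference, so check that Jurkat p19 intensity shifts too. Also, one hour is too short for new Gag synthesis following infection, so you are measuring acquired viral material, including surface-bound particles. That suits a transfer assay, provided you exclude MT-2 cells and doublets.

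I would read the pattern as Fascin supporting cell-to-cell transfer beyond a modest effect on release, plausibly by organizing actin protrusions or delivering virus at contacts. Next, I would confirm specificity with a second hairpin and hairpin-resistant Fascin rescue, and blot cellular Gag and Env. Then count conjugates and image p19 at the contacts. Fewer conjugates would suggest an adhesion defect, while normal conjugates with less p19 delivery would place the defect after contact. A longer reporter assay would show whether productive infection also falls.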